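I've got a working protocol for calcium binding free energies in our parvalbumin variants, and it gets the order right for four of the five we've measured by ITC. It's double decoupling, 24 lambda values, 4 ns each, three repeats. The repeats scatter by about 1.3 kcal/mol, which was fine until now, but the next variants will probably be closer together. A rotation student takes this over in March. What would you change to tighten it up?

I'd switch to relative calculations for close variants and keep double decoupling as an occasional cross-check. First, though, find the source of the scatter, which is probably slow rearrangement of carboxylates and water as calcium disappears.

1. Compare your existing repeats by leg and lambda interval. Where they diverge, inspect coordinating waters, carboxylate binding modes and any sodium entering the emptied loop. Poor overlap needs more windows, while different persistent structures need better sampling.

2. Mutate the residue alchemically in the calcium-bound and empty-site states. The difference gives the relative affinity without removing a divalent ion. Start with 16 to 20 windows of 5 to 10 ns, allowing extra equilibration for the empty loop. Charge-changing mutations need a co-alchemical counterion or finite-size correction. Double decoupling remains better for variants with many substitutions.

3. Add Hamiltonian replica exchange to either protocol, attempting swaps every 1 to 2 ps. Concentrate windows where overlap is weak, keeping neighboring MBAR overlaps above about 0.03. If coordination stays trapped, try REST2 on the loop.

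4. Use five independently equilibrated repeats. If 1.3 kcal/mol is your standard deviation, the standard error on a difference between variants is about 1.1 with three repeats and 0.8 with five. Resolving 1 kcal/mol with five requires scatter nearer 0.6.

5. Revalidate on the five measured variants, keeping the other EF hand's occupancy consistent and remembering that ITC may average both sites. Your misranked variant may simply be within error. If it stays wrong, check protonation and the calcium model, since ordinary fixed charges tend to overbind carboxylates.

Before March, freeze one scripted workflow with fixed software versions and explicit criteria for overlap, drift and repeat agreement. Have the student reproduce one known pair first, and agree beforehand how small a difference counts as a tie. If time is short, add exchange and extra repeats to the protocol you already trust.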